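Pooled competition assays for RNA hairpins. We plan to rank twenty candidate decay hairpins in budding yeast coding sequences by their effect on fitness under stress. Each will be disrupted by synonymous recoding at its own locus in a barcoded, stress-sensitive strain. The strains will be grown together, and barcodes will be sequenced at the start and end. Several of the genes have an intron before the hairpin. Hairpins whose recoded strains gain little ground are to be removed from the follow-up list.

A barcode rises or falls with the net effect of everything its edit does, so the counts cannot separate lost cleavage from a newly gained processing signal. In budding yeast BDF2, a synonymous hairpin edit leaves no detectable Rnt1p cleavage product but creates a 3′ splice site that cells use. It rescues cells lacking BDF1 in 0.6 M NaCl less than a four-codon deletion does, probably because extra transcripts undergo spliceosome-mediated decay. That hairpin sits in an intron that is embedded in the coding sequence and already drives decay, and it isn't established that other genes respond alike. Design the pool as follows.

1. Mark every hairpin that lies downstream of a usable 5′ splice site, including sites within coding sequence. This splicing route cannot operate without one.
2. Build a separately barcoded, small in-frame deletion for each marked hairpin, alongside its substitution. This is the most important step, because an unchanged protein and a clean cleavage assay do not guarantee a specific edit. For BDF2 in 0.6 M NaCl, use the four-codon deletion at the hairpin tip.
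3. Inspect each recoded region and its flanks for new 3′ splice site motifs just after a pyrimidine-rich tract, to see where a new junction might form.
4. Compete both alleles in the same pool with unedited controls. Choose a stress at which rescue is clear but not saturated, since saturation can hide a difference.
5. Compare the two alleles before ranking. A gap flags an allele-specific effect without assigning it, because a deletion can also change protein stability or activity.
6. Look for new junctions in individual strains from discordant pairs. Run RT-PCR from upstream of the 5′ splice site to beyond the edit and sequence the products, since barcodes say nothing about splicing.
7. Use the synonymous score where the alleles agree. Where only the substitution rescues weakly, keep the hairpin on the follow-up list.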